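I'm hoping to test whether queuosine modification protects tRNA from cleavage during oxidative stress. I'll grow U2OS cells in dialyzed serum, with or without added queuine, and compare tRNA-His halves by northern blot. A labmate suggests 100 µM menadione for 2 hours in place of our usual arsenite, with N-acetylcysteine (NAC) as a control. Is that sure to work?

For obtaining NAC-sensitive tRNA cleavage in U2OS cells, yes, that is the right treatment. Menadione outproduces arsenite, and 5 mM NAC eliminates its halves while leaving arsenite's untouched. Peroxide alone gives next to nothing. Experience does differ between laboratories, though, so spend one blot confirming this in your medium.

Expose unsupplemented cells for 2 hours to vehicle, menadione at 100 µM, arsenite at 500 µM or peroxide at 1 mM, and duplicate the set with NAC. Count viable cells. Probe for 5′ tRNA-Gly-GCC halves as your benchmark, then reprobe to see whether tRNA-His responds.

NAC rescue alone won't establish oxidation, because its thiol may just capture menadione. Add a menadione dish containing a non-thiol antioxidant, and make that claim only if it is protected too. Leave out ascorbate, which would add peroxide to the experiment.

Should cells die or the pattern change, adjust dose and duration and pick the agent that performs best. Otherwise, run your queuine comparison with menadione and the NAC control.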